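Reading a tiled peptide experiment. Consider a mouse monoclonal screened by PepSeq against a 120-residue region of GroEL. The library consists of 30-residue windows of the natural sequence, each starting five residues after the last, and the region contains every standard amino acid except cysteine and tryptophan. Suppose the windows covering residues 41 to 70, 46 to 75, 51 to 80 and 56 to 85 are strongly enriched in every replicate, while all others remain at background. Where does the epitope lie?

The epitope is located by finding the sequence shared by the enriched run. Extra care is needed in substitution scans of DNA-barcoded peptides, where introducing a cysteine can lower enrichment even outside the epitope and imitate a lost contact. These windows carry only natural sequence, and none contains cysteine, so that problem cannot arise.

Take the latest start among the enriched windows, residue 56, and the earliest end, residue 70. The overlap defines a region without identifying individual contacts. Conclude that the linear epitope lies within residues 56 to 70.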